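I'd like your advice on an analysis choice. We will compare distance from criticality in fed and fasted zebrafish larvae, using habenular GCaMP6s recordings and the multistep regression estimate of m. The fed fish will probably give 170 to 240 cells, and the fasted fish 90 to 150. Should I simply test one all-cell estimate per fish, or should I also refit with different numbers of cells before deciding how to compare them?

With this kind of recording, fewer neurons give a lower estimated m, so your fasted fish could look less critical through yield alone. Take the second option.

Within each fish, average m over repeated random draws at a range of cell numbers. Should those curves be flat from 90 to 240, your simple test stands. Should they still rise, your values are possible lower bounds, and the first thing I'd try is comparing everyone at about 90 cells. See whether the difference persists at other counts too. Because matching sacrifices data and need not remove all bias, publish both comparisons.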